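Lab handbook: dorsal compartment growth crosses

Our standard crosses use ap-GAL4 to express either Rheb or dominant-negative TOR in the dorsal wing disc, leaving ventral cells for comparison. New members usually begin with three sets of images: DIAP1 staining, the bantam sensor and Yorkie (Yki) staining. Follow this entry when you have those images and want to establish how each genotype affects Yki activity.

1. Measure fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer reporter first. High TOR lowers both DIAP1 and bantam without detectably inhibiting Yki, so their agreement cannot establish the cause.
2. Include Yki knockdown to show that each reporter can fall. Never use ex-lacZ alone, since it can miss TOR inhibition at 25°C.
3. Compare DIAP1 protein with diap1 transcription. Less protein with steady reporters suggests regulation that bypasses Yki.
4. Read localization and S168 phosphorylation alongside transcription. Low TOR makes pouch Yki more nuclear and less phosphorylated while its binding and output fall.
5. Resolve conflicts by measuring enhancer occupancy with chromatin immunoprecipitation. Enrichment is weak, so use 150–200 discs per genotype, with IgG, unrelated-locus and Yki-knockdown controls.
6. Stain Rheb discs for active caspase, because death can conceal growth. Test this by restoring DIAP1 or bantam at levels that cause no overgrowth alone.

Claim reduced Yki activity only when transcriptional reporters fall. Evidence for Yki independence is limited and largely qualitative, so quantify your own reporters.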